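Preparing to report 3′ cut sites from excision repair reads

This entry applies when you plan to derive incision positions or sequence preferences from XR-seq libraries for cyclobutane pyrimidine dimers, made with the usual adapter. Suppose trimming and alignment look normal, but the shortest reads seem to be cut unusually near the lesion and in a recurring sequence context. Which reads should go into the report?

Short reads in such libraries are disproportionately followed by genomic bases identical to the 3′ adapter's first three. Mispriming plus trimming is a likelier source than nuclease preference, and affected reads align normally.

1. Retrieve the three reference bases immediately downstream of each read's 3′ end, in that read's orientation.
2. Compare them with the adapter's first three bases.
3. Remove matching reads of every size, along with matching background sites.

Expect a marked reduction with some residue. Base the reported positions and motifs on the retained set.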